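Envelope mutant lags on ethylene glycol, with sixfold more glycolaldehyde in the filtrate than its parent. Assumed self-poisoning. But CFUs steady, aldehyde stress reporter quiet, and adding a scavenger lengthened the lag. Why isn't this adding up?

Your mutant may be short of glycolaldehyde because it leaks out. Glycolaldehyde is an intermediate in ethylene glycol assimilation, and the filtrate level rises whether cells overflow or simply lose it too readily. A leaky envelope could lose it before the next enzyme captures it, especially if the first oxidation is periplasmic. The cells would then lag until enough accumulated in the medium, and a scavenger would prolong the wait. That also fits the steady CFUs and quiet reporter.

The quickest test is to add it back. Give washed mutant and parent cells ethylene glycol plus fresh glycolaldehyde at about 0.3, 1 and 3 times the concentration in the mutant filtrate. A shorter lag supports leakage, whereas poisoning predicts a longer one. Include glycolaldehyde without ethylene glycol to see how much growth the supplement alone supports. A larger inoculum or filtered medium from a mutant culture just leaving lag should also help, and either is a practical workaround.

Measure the internal pool in both strains through the lag too. Inoculate near OD 0.2 for enough biomass, promptly pellet 5 mL, remove all medium and bead-beat cold in a small volume. Use your glycolaldehyde assay on the lysate, checking spike recovery and medium carryover, and normalize to cell volume. A normal or low pool with steady CFUs favors leakage, while a high one suggests overflow.

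The next possibility is slow downstream oxidation, with the envelope defect disturbing respiration or cofactor balance so that glycolaldehyde spills over. In that case extra aldehyde won't help, but 1 to 2 mM glycolate may, provided the parent can use it. Follow that result with an aldehyde dehydrogenase assay in extracts. If neither helps, compare lags on an unrelated substrate such as succinate to look for a general recovery defect.

The scavenger could also be harming a permeable mutant directly, so test it on both strains on that unrelated substrate. Check too that a glycolaldehyde pulse turns on the reporter in the mutant under these conditions, since carbon-starved cells may make little reporter protein. If the scavenger is toxic and the reporter unresponsive, growth inhibition by the aldehyde is back in play, because steady CFUs only exclude killing.

Start everything from matched precultures, and sample the filtrate through the lag. Growth beginning at a similar glycolaldehyde concentration across inoculum sizes would be good evidence for leakage, and complementation would tie it to your mutation.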